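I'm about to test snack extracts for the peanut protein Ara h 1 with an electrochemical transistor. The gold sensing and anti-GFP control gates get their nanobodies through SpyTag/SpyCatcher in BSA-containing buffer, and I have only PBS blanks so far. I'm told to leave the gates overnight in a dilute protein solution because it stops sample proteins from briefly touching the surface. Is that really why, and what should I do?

That explanation is only a possibility. The fresh layer might simply settle overnight. Either way, nontarget proteins raise these controls' potential despite BSA and rinsing. Subtraction can make that look like peanut, and PBS blanks can't test for it.

Soak both gates overnight at 4 °C in 10 nM lysozyme in 1× PBS, which curbs the shift in buffer while sensing gates still detect target. For snacks, check by running peanut-free extract over both soaked gates, and read each gate's response before you subtract.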